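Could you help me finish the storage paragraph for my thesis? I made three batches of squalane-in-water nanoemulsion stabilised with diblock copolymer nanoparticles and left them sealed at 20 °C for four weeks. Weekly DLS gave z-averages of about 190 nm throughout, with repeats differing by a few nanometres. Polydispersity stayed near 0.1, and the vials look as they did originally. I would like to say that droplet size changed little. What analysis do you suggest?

Your reading is reasonable, and the data you have will do. A flat z-average can mislead when the oil is slightly soluble in water, as n-dodecane is. Oil then passes from smaller droplets to larger ones over weeks, and the distribution can broaden while that average hardly moves. You used squalane, whose water solubility is so low that this ripening should be negligible over a month at room temperature.

I would therefore do the ordinary analysis.

1. Average the repeat readings for each batch at each time point.
2. Plot the mean z-average of the three batches against storage time, with their standard deviation as error bars.
3. Subtract each batch's initial diameter from its final one and compare the difference with your repeatability.
4. Tabulate the polydispersities alongside, and state the oil, temperature and duration.

You can then write: "The squalane nanoemulsions showed little change in droplet size over four weeks at 20 °C, with z-average and polydispersity constant within measurement repeatability."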